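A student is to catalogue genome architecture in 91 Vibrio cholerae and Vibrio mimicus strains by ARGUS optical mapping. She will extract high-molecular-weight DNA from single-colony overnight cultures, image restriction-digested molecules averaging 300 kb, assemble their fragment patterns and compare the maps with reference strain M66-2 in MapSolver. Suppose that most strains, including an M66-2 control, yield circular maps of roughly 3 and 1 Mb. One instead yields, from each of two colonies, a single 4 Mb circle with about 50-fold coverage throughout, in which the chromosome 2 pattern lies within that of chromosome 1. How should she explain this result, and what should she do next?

A 4 Mb circle containing both restriction patterns is what integration of the 1 Mb chromosome into the 3 Mb chromosome would produce. A single crossover between two circles, for example at shared insertion sequences, gives one circle with two new junctions.

Could chimeric molecules or missed cuts have joined the maps falsely? Such errors are sporadic, so a false join should have thin, inconsistent support. Here coverage stays near 50-fold throughout, including both junctions, and molecules averaging 300 kb carry long, distinctive patterns on either side, far exceeding ordinary repeats such as rRNA operons. The same two false joins would also have to recur in a second colony, while the control and most other strains assembled normally. An assembly artefact is therefore very unlikely.

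She should conclude that this strain carries a single fused chromosome, with chromosome 2 integrated into chromosome 1. Next she should locate both junctions against M66-2 and sequence across them, preferably with long reads, to identify the likely recombination mechanism and see whether both replication origins remain intact. Pulsed-field electrophoresis of intact genomic DNA would provide independent physical confirmation, and should show one species of about 4 Mb in place of the control's 3 and 1 Mb pair.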